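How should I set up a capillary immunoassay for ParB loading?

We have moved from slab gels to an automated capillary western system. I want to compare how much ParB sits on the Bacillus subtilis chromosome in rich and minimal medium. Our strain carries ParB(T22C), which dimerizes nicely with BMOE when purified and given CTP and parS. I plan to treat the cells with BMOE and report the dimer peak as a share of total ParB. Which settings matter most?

Best answer: No setting will help, because that peak reports gate closure. In cells, much of the chromosome-bound ParB apparently has an open gate, so expect barely detectable dimer even with every parS site present. Blocking hydrolysis with E78Q gives a strong peak, but it forms largely without parS. Neither version measures loading.

Instead, run anti-ParB ChIP-qPCR on hydrolysis-proficient cells. Calculate recovery relative to input at each parS site, its flanks and a distant locus. Subtract the recovery from a strain lacking parS, grown in the same medium, and compare what remains.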